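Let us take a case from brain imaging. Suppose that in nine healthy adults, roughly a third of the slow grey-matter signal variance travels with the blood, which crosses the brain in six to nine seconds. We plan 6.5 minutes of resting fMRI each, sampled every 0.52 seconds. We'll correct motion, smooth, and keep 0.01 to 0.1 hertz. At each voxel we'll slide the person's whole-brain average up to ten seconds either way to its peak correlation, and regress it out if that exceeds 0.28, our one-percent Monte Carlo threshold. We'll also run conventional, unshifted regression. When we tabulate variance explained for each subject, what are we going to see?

Let's first work out what sliding would earn us from nothing. We have 750 volumes, but 390 seconds in a band 0.09 hertz wide gives only about 70 independent values. Chance correlations therefore have a standard deviation near 0.12. A twenty-second search offers a handful of independent tries, so an unrelated slow signal would typically peak at roughly 0.15 to 0.2, explaining 2 to 4% of the variance. A component carrying a third of the variance gives a correlation near 0.58. Chance fitting falls about tenfold short of imitating it.

Is 0.28 strict enough? By that arithmetic it looks closer to a one-percent threshold for a single lag, so we should check that our simulation included the filtering and the search. But even if a tenth of null voxels passed, each losing about a tenth of its variance, we'd remove only about 1% on average. Another person's average, run through the same procedure, would show us that floor.

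Now we draw the unshifted case. With transit taking six to nine seconds, a typical voxel sits about two seconds from the mean timing, and the extremes three or four. At 0.05 hertz, two seconds is 36 degrees of phase, so we capture about two thirds of the available variance. At 0.02 hertz we capture over nine tenths. Conventional regression therefore gets much of the travelling signal, but misses more in early and late voxels.

In our table, we should see roughly 30 to 40% of grey-matter variance explained with delays, against roughly 20 to 30% without, with the delayed method ahead in probably all nine people. That direction is almost built in, because the search includes zero lag, so the size of the gain is what matters. We expect around five to fifteen percentage points, mostly from real alignment with the blood-borne signal and only a little from fitting noise.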